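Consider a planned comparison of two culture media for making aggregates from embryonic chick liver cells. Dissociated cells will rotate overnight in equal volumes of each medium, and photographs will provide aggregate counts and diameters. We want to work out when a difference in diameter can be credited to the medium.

Aggregates arise as N cells, of which a fraction f is incorporated, are shared among k clusters. With packed volume v per cell, typical diameter is d = (6fNv/πk)^(1/3). Holding f and v fixed, extra cells increase diameter only if N outpaces k. That cannot be assumed: quail enteric neural cells rotated for 18 hours give nearly constant diameters at 0.17–0.5 million cells/ml, and smaller, far more numerous aggregates at 0.67–1.0 million. Liver cells would need a side-by-side density check before working higher. Therefore start both media at 0.3 million cells/ml, matching time, speed and cell composition.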